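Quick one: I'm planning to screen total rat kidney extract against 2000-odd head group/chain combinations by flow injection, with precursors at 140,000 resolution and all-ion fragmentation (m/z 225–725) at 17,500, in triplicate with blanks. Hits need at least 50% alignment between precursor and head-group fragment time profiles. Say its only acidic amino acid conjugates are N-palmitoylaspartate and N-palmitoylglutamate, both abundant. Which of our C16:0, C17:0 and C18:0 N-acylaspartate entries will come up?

Let's write down the deprotonated precursors. C16:0 aspartate is at m/z 370.260, C17:0 at 384.276 and C18:0 at 398.291. Glutamate is aspartate plus one CH2, so palmitoylglutamate has exactly the formula of C17:0 aspartate, C21H39NO5. No resolving power separates them.

Can the fragment rule tell them apart? Palmitoylglutamate gives glutamate at m/z 146.046, whereas our C17:0 entry needs aspartate at 132.030. We'll take 225–725 as the precursor window, since the fragment scan must reach lower to see either. But all-ion fragmentation breaks everything together, and abundant palmitoylaspartate supplies plenty of 132.030. With flow injection, both compounds arrive in the same plug, so that borrowed fragment rises and falls with the 384.276 precursor and should easily clear 50% alignment. It will do so in every replicate and be absent from the blanks.

So we expect C16:0 to come up correctly and C17:0 to come up falsely, while C18:0 stays negative because it has no precursor. To settle the C17:0 hit, we isolate 384.276 for targeted MS/MS, where we should see 146.046 without 132.030.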